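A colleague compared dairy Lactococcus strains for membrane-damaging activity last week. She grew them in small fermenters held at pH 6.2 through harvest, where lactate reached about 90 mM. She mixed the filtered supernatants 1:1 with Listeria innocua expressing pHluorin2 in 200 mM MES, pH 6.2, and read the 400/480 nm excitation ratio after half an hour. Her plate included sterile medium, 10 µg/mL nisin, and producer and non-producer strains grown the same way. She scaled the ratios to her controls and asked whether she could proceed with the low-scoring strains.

Her approach is sound, and she can proceed. The ratio becomes unreliable when a supernatant is both rich in lactate and acidic, at around pH 4 to 4.5. That combination can dim the reporter and flatten its excitation peaks in spite of the MES, producing errors in both directions. Her fermenters were held at pH 6.2, so the samples already matched the assay. This much lactate is not expected to kill the sensor in half an hour near pH 6. There is nothing to neutralize and no reason to discard the plate.

The work should be completed in the ordinary way.

1. She should keep the existing 30-minute readings, taking the 520 nm emission from each excitation wavelength to give R = F400/F480.
2. She should look over the controls, as on any plate. Nisin and the producer should lower R, while the non-producer should sit near sterile medium. The ratio falls because a leaky cell's cytoplasm drops toward the pH of the buffer.
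3. Her scaling should be percent intact = 100×(R − Rnisin)/(Rmedium − Rnisin), with 50% or less as a workable cutoff. For nisin, an intermediate score reflects a mixture of intact and fully permeabilized cells.
4. She should confirm the selected strains with fresh supernatants from another run under the same fermenter settings, again mixed 1:1 with the sensor and accompanied by the same controls.
5. If she also wants inhibitors that act without damaging membranes, she can include the remaining strains on that plate. After reading fluorescence, she should add an equal volume of rich broth and compare the increase in absorbance at 600 nm over four hours with untreated and antibiotic wells.

Strains that repeat can be reported as releasing membrane-damaging activity. The others are negative for this sensor at the dose and growth conditions she used.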